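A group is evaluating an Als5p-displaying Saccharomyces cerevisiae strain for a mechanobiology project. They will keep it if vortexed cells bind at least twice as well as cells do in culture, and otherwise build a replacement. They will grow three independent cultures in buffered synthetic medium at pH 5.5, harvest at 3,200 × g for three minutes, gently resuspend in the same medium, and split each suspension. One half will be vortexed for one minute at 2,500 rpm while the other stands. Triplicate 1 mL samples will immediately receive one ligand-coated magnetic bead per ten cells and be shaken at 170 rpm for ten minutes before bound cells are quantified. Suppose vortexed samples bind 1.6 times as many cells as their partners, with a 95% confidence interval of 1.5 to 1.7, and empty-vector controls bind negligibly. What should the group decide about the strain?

An interval of 1.5 to 1.7 is well short of two, so if it reflects the three independent cultures, I can't blame chance. Negligible binding by the empty-vector cells tells me that adhesion depends on Als5p, and splitting each suspension matches the halves for expression, density and pH. I believe that vortexed cells bind about 1.6 times as well as their standing partners. But the criterion concerns cells in culture. Does the standing half still behave like them?

Als5p responds to force, which exposes an amyloid-forming segment and lets the molecules cluster into patches that bind more strongly. The standing cells have been packed into a pellet at 3,200 × g and then separated again. However gentle the resuspension, separating sticky cells pulls on their adhesins. The assay follows within minutes, so I can't assume that any activation has faded. Neither control would reveal it, because both halves were pelleted and the empty-vector cells have no Als5p to activate.

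If harvesting has already triggered part of the response, the baseline is too high and the ratio too low. Suppose cells in culture bind 100 units and harvested cells bind 125. Vortexed cells binding 200 would then meet the requirement while giving exactly the reported 1.6. A rise of just 25 percent is enough to reverse the decision, and nothing here excludes it.

Shaking with beads also applies force, but 170 rpm resembles ordinary culture agitation, so it worries me much less. Crowded beads could compress the ratio, although Als5p cells also attach to one another, so bead surface is not a hard ceiling. The harvest is the step that clearly separates the reference cells from a growing culture.

I don't know whether it activates them by that much, but finding out costs far less than building a strain. The group should hold off on replacement and repeat the assay with an added sample taken directly from each culture, never pelleted, with cell density matched across samples. They should keep the strain if vortexed cells bind at least twice as well as that sample, and rebuild otherwise.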